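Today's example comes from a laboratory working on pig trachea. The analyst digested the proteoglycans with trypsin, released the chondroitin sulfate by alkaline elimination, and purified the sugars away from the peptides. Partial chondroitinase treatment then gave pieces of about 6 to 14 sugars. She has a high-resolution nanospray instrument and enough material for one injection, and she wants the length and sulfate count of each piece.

Most people would try negative mode first, because sulfated sugars readily form anions. That habit becomes costly when the chain is still attached to a peptide that needs identifying. Negative mode sequences peptides poorly, and gentle positive spray appears to preserve enough sulfate for precursor counting, so such samples are better run in positive mode alone.

Here, however, the peptides were removed, and nothing needs peptide sequencing. She should go ahead in negative mode with a soft source, account for adducts, and match intact masses to chain lengths plus 79.9568 Da per sulfate.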